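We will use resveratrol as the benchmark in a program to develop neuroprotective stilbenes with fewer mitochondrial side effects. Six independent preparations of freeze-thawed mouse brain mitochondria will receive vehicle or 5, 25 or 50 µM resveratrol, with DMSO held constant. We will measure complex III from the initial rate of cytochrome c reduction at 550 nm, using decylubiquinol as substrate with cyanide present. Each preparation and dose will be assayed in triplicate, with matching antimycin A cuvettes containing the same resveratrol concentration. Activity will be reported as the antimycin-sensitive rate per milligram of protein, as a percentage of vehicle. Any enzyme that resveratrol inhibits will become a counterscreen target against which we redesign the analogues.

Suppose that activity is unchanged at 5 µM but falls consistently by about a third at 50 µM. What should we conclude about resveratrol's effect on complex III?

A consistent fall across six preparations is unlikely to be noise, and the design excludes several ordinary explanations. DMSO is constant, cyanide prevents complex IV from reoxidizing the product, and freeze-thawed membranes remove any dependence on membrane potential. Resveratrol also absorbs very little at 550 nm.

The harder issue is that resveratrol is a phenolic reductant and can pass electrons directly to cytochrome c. Is that contribution the same with and without antimycin? The subtraction assumes so, but resveratrol might also relay electrons from decylubiquinol, competing with the enzyme for both substrates. Such a bypass could run faster when the enzyme is blocked, making the blank too large even at a matched dose. Little interference at 5 µM and much more at 50 µM would look just like inhibition.

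The first step costs no new experiment. The authors should set out the total rate, the antimycin-insensitive rate and their difference at each dose, before converting anything to percentages. Inhibition is supported if the total falls over an unchanged background. If the missing third instead appears as extra background under a steady total, they should report that the sensitive rate fell because the insensitive rate rose. Since a side reaction could also mask real inhibition, that outcome would call for a check by oxygen consumption.

For now, I would conclude that an effect on complex III itself is unproven, and I would not make it a counterscreen target on the subtracted rate alone.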